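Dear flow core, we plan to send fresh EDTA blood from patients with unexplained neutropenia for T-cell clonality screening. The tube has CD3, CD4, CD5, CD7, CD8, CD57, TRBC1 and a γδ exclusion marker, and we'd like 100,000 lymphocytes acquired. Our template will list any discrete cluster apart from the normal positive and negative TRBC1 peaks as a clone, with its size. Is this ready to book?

Thanks for including the template. Its rule gives a definite meaning to an in-between signal, in an assay that observes just one side of an either-or choice. Nothing in such an assay distinguishes weak true staining from spurious staining, and a cluster picked for its intensity is bound to look uniform.

Your rule would pick up TRBC1-dim cells. When TRBC1 is the only isoform stained, expect spurious dim subsets fairly often, perhaps in a quarter of specimens, though the rate here may differ. They arise among both CD4 and CD8 cells, including in people without T-cell malignancy, and the cause is unknown. Some of your patients would be labelled with a clone, and perhaps investigated for leukaemia, because of an artefact.

A dim subset alone establishes neither a neoplasm nor a clone of uncertain significance, so please revise before booking. Add TRBC2 to the same tube. After excluding γδ cells, gate suspect populations on the other markers and collect at least 200 events in each. A TRBC2:TRBC1 ratio below 0.18 or above 5.7 indicates restriction. We'll verify those limits on local controls and check that background T cells separate cleanly into two populations.

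For any sample that must run sooner, change the template to give the dim subset's percentage of lymphocytes, state that it may be a staining artefact and is indeterminate for clonality, and recommend dual staining.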